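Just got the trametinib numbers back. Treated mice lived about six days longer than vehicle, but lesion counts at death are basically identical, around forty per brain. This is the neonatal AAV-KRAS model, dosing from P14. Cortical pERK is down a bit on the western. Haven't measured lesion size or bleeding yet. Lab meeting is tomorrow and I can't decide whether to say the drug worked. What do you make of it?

I'd say that trametinib extended survival by about six days, provided the survival curves support it, but that you don't yet know whether it changed the lesions. Show the Kaplan-Meier plot with group sizes and a log-rank test.

The identical counts don't mean it failed. Counts at death compare animals at different ages and at the same terminal stage, so they can match even when a drug helps. I'd consider three explanations, in this order:

- The drug slowed growth or bleeding in existing lesions. Many had probably formed by P14, so size and hemorrhage are more telling than number. Starting around P5 to P7, if tolerated, would test prevention.
- MEK inhibition was only partial. Trametinib enters the brain poorly, although endothelium is directly exposed to blood. Cortical lysate is mostly neurons and glia, so your western says little about the target cells. Stain for pERK with CD31 two to four hours after a dose, and adjust dosing if lesions remain strongly positive.
- The benefit came from outside the brain, or from a litter imbalance. Check weights, causes of death and any saved heart, lung and liver.

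For tomorrow, plot survival by litter and, if you have brain photographs, measure lesion diameters and score bleeding blind. Afterwards, Prussian blue on existing sections will show older hemorrhage. Similar lesions in older treated mice would still fit slower progression.

The deciding experiment is to randomize within litters and collect both arms at one age, just before vehicle mice start dying. About eight to ten per arm is a reasonable start, plus a few at P14 to establish what was already there. Measure number, size, bleeding and endothelial pERK, treating each mouse as one replicate.

Your slide could read, "Trametinib from P14 modestly prolonged survival. Lesion number at death was unchanged, and effects on size and bleeding are still to be measured."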